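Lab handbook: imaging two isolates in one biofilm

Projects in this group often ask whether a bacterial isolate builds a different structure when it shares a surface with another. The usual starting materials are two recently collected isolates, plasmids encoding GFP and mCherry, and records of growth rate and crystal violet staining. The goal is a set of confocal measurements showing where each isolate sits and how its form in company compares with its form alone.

Follow these steps unless the labels have already been validated in your isolates under your conditions. Steps 1 to 4 matter most, because a construct can make one isolate clump while doing nothing to another.

1. Put each reporter into each isolate, giving A-GFP, A-mCherry, B-GFP and B-mCherry. With only one color per isolate, an effect of the construct looks like a trait of the isolate.

2. Grow these four and both unlabeled parents as separate biofilms in at least three independent experiments. The repeats establish how much normal architecture varies.

3. Take confocal stacks at five or more sites per sample. Use one spectrally separate counterstain throughout so that parents are measured on equal terms, and include fluorescent dextran to reveal any glucan. Record lawn or aggregate form, coverage, aggregate size and thickness. Growth curves, plate counts and crystal violet cannot substitute, since equal amounts of biofilm can have very different shapes.

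4. Exclude any strain that consistently differs from its parent by more than replicate variation. When the green and red versions disagree, the parent settles the matter, because GFP is not automatically harmless.

5. Choose colors from the strains that pass. For example, if only B-mCherry fails, use A-mCherry with B-GFP. If all pass, grow both reciprocal mixtures to confirm that position follows isolate rather than color. Never average in a pairing with an altered strain, as this carries the artifact into the result. If no pair remains, change the reporter or vector.

6. Grow the selected strains alone and 1:1 at the same total inoculum. Measure each one's height, volume per area and overlap, using side views because projections hide layers. Compare each with the identically labeled strain alone.

Evidence for this artifact is limited and qualitative. Its frequency is unknown, and the resistance marker could be responsible, so test each combination instead of banning a color.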